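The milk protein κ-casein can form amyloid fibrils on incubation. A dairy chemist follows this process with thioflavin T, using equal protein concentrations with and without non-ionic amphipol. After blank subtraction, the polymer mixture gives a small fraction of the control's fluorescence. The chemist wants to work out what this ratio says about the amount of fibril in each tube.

Thioflavin T fluorescence depends jointly on how much fibril exists and how readily dye binds to it. Write the corrected signal approximately as F = kaM, where M is fibril mass, a is dye accessibility, and k is a scale factor. With k unchanged and zero denoting the control, it follows that

F/F₀ = (a/a₀)(M/M₀).

The signal ratio equals the mass ratio only if accessibility is unaffected. A tenfold fall could mean a tenth of the fibrils or a tenth of the access, and repeating the measurement cannot separate them.

Aβ42 illustrates the ambiguity. Its oligomers, formed in detergent and captured in non-ionic amphipol, stay dark and lack fibrils. Its monomers in the same polymer stay nearly dark while fibrillating abundantly. A polymer coat lowering a is a plausible but unconfirmed cause, and casein needs its own check.

Two unknowns require a second observation. Image both tubes at the same time point by negative-stain electron microscopy, surveying several fields. Abundant fibrils with low F indicate under-reporting. Since images are qualitative, quantify by pelleting aggregates and calculating the sedimented fraction, 1 − (supernatant concentration / total concentration).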